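How can a cell be correctly detected and wrongly described? In secretion assays, each cell sits in a small open trap that catches its antibodies. During loading, some antibody reaches other traps, whose occupants then seem to be secreting even if they are idle.

In roots, a fluorescent protein intended to remain inside the cells that make it can pass through channels into adjoining cells. The gene then seems active in too wide a zone. Both labels reach beyond the population that they were meant to define.

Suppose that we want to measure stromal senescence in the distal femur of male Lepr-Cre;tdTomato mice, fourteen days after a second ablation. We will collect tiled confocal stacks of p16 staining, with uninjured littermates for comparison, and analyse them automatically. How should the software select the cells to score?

A heritable label also extends beyond its original population, enlarging any count based on it. The idle cells and root neighbours correspond to adipocytes, which form from stroma after injury and remain red. A red mask would file their flattened nuclei under stroma. Nothing has diffused, so changing the fluorophore would not help.

After repeated injury, these adipocytes hold most of the lineage's p16, and qPCR after sorting cannot reveal this because most are lost. Supply the software with perilipin and LepR stains. Have it separate adipocytes from perilipin-negative, LepR-positive stroma, and verify nuclei beside fat droplets through the stack. Export each class's cell number and percentage positive per mouse, and judge stromal senescence by the stromal percentage.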